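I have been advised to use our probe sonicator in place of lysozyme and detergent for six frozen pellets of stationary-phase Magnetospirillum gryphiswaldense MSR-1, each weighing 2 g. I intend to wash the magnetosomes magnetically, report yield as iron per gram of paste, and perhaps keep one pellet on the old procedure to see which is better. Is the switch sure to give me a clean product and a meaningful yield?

Yes, for this material sonication avoids the whole-cell carryover that electron microscopy shows after enzymatic lysis. Without the switch, at around 90% lysis, you should expect intact bacteria even after ten rounds on the magnet and a 60% sucrose cushion. You should also expect more iron. That surplus might be crystals and other iron inside the bacteria, or, in an untested alternative, released magnetosomes that clump and are captured more efficiently. Scaling the result by percent lysis is therefore unjustified.

Here is the plan.

1. Suspend each pellet to 20 mL, giving 10% (w/v), in 50 mM HEPES, 5 mM EDTA, pH 7.4. Hold it at 4°C.
2. Sonicate at 20 kHz and 70% amplitude for 20 minutes, pulsing 1 second on and 1 second off. Some chains will break, but fewer than with the enzyme treatment.
3. Wash as planned. A few clean micrographs cannot establish that every cell is gone, so disperse the products and count cells, especially if you keep the enzymatic pellet. Use phase contrast beside a DNA stain, because damaged cells may no longer contain DNA.
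4. Test your counting on a sample given a known number of cells.
5. Divide the iron in a sample of the starting cells by its cell number. Multiply this by the number left in each product to estimate the most iron they could carry.
6. Set that estimate against the iron difference between procedures. A large value means the comparison is at risk, without showing what caused the difference.

If the cells could cover much of the difference, or aggregates prevent a trustworthy count, drop the comparison and re-extract mechanically. If they are too few and the sample disperses well, report iron per gram exactly as measured.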